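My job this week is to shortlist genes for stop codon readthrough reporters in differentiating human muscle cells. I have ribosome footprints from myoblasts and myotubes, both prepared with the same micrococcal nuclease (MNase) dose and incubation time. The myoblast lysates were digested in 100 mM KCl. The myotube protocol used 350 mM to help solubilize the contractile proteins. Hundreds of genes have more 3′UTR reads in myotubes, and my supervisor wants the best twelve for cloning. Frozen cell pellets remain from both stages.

I should remake both sets at one salt concentration and matched digestion before choosing any genes. Ranking the present increases could simply select responses to the buffer. MNase removes 3′UTR footprints more readily than coding ones, whereas salt leaves them standing, so 350 mM alone could explain the myotube excess. I cannot assume that whatever survived high salt was translating.

Because labs disagree about this effect, I will first divide a lysate from each stage between 100 and 350 mM and run an enzyme series in each. Gradients, fragment lengths and the fraction of reads from 18S rRNA will tell me which digests match. For the final libraries I will use low salt or RNase I, since I need reading frames.

Next, for genes with at least 100 reads, I will compare 3′UTR reads over total reads with 3′UTR length over transcript length. Good candidates should exceed that trend and show in-frame signal ending at the next stop codon. Short fragments that taper gradually past downstream stops will count against cloning a gene.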